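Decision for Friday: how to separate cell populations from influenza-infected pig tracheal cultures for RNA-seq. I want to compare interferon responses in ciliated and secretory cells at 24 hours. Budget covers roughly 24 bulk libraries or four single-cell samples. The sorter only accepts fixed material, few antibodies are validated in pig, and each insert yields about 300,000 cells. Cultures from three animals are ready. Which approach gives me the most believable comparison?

I'd use single-cell RNA-seq, pooling all three animals in each sample and separating them afterwards by genotype. Run two mock and two infected pools from separate inserts. That preserves three paired biological replicates and identifies cells without antibodies, whereas sorting stacks uncertain markers on top of fixed, low-input RNA.

Dissociate inserts separately with cold-active protease to limit stress responses, mix equal numbers of viable cells, and aim to recover 8,000 to 10,000 per pool. Use poly(A)-based chemistry, since standard probe panels target human or mouse. Align to pig plus influenza and assign animals with souporcell or Vireo. Save DNA from each pig for genotyping, especially if they're littermates.

Sum counts by animal, condition and cell type, then test the infection by cell type interaction in edgeR, blocking on animal. Compare infected and bystander cells too, after allowing for ambient viral RNA. Interferon-stimulated genes will be measured much better than the interferons themselves.

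Before Friday, confirm that the core accepts live infected cells, and check that a trial dissociation retains ciliated cells at over 80% viability. If they require fixation, ask about Parse Evercode. I'd choose sorted bulk only if a pilot shows clean populations and usable RNA. In that case, 12 libraries cover the design and give better sensitivity for scarce transcripts.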